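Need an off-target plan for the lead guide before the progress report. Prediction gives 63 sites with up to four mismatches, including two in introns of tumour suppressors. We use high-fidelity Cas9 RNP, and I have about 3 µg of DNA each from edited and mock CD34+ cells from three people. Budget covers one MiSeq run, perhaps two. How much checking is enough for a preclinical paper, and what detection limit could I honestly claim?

Sequence all 63 sites plus the target in all six samples on one run, and keep the second for sites nominated experimentally. That combination is generally enough for a preclinical paper, while the first run alone will serve for the progress report. Expect to claim about 0.1% indels at well-covered sites, and nearer 0.5% at noisy ones.

1. Order a multiplex panel such as rhAmpSeq, and rescue any dropouts by single PCR, especially the two tumour suppressor sites.
2. Use about 100 ng per sample per primer pool, ideally in duplicate. Each reaction holds roughly 30,000 genome copies, so 0.1% is about 30 molecules, and most of your DNA is spared.
3. Run 2 × 150 bp with about 10% PhiX. Ten million usable pairs over 384 site and sample combinations averages 26,000 each. Aim for at least 10,000, and report shortfalls.
4. Analyse with CRISPResso2, counting indels around the cut and ignoring substitutions. Define a hit beforehand, for example at least 0.1%, ten supporting reads and a significant excess over the matched mock. Follow up hits in just one person too, since a variant can create a site.
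5. Dilute edited DNA into matched mock to give 1%, 0.5% and 0.1% on-target indels, and include these to support your limit.
6. Nominate further sites with GUIDE-seq in a cell line, or CHANGE-seq on separately sourced DNA, then check them in your samples. Wild-type Cas9 makes discovery more sensitive. If only one run is affordable, do discovery first and share the budget with a single combined panel.

Amplicons miss large deletions and translocations, so reserve about 1 µg for ddPCR of on-target copy loss and junctions with any confirmed off-target.

If the results support it, write: "No editing above matched controls was detected at X of Y nominated sites in three donors, at a detection threshold of 0.1% and at least 10,000 reads per site."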